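A biochemist naturally assumes that actin, once assembled into filaments, will scatter more light. Yet a relative of actin from a salt-loving microbe can assemble well enough to be spun down while giving no scattering signal, probably because its filaments must also bundle to be seen.

Likewise, we test a tadpole's sight by whether it swims after a rotating pattern. A freshly fed animal often stays put, probably because it is full, and so looks blind. Both tests demand a second accomplishment on top of the one we care about.

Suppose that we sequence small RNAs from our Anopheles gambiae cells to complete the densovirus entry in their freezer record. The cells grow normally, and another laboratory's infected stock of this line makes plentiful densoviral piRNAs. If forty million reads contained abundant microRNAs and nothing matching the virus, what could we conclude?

Notice that we are detecting one thing through another's response to it. Whenever that response is optional, real positives get counted as negatives. Infection corresponds to assembly or sight, and the cell's processing of viral RNA to bundling or swimming. We could therefore label infected cells clean. And while you can fast a tadpole, we have no established way to make these cells respond.

We could conclude only "undetermined; no viral small RNAs detected." One persistently infected stock can yield essentially none while another of the same line yields plenty, probably because their silencing pathways handle the virus differently. How often is unknown, and the microRNAs vouch only for the library. Run RT-PCR on our own stock, using random-primed cDNA, two viral amplicons and a host control. If it gives a confirmed positive, record the cells as infected.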